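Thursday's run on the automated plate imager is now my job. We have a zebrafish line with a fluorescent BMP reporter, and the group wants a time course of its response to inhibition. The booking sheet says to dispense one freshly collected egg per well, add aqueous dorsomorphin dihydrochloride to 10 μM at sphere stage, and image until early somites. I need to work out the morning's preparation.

Loading eggs as collected would be easiest, but the chorions need to come off before the drug goes in. Leaving them on reportedly blunts this treatment greatly, and I could mistake a flat curve for an insensitive reporter. I will dechorionate drug and water groups at about 3 hours with 0.5 mg/mL pronase, wash three times, and load them into thinly agarose-coated wells. Moderate dorsalization should follow dosing. The evidence is just one lab's qualitative observation, so I will reserve some wells for intact clutchmates, with and without drug.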